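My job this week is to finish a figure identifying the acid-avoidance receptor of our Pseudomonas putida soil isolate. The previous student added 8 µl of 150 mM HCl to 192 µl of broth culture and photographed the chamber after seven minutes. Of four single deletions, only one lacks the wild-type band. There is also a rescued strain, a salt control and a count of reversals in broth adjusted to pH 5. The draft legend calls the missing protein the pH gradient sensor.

First I need the mixed dose: 150 × 8/200 = 6 mM. That could acidify all the broth, which I will check by titrating fresh and spent medium. The bandless strain might flee acid as well as wild type. Neither rescue nor salt separates gradient from background, and reversals at uniform pH say nothing about direction.

What I really need is the immediate response with bulk pH intact. I will run 50 mM HCl from a microinjection needle at about 0.4 picoliters per minute into 270 µl, gently enough not to push cells. I will film at 30 frames per second from five seconds before insertion to thirty after, with a motile, nonchemotactic strain as the negative control.

I will plot swimmers as a percentage of their preinsertion mean, using at least three movies per strain, and test strain by time with repeated-measures ANOVA. I also need combined deletions, because the three apparently dispensable receptors could be redundant.

Meanwhile, the legend will read, "Required for banding after bulk acid addition; role in gradient sensing unresolved."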